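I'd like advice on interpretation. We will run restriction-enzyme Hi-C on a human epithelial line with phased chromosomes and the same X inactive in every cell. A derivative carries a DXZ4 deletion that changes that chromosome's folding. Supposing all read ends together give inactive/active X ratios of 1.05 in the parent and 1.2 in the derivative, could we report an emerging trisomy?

The usual objection, that cells silence different Xs, doesn't apply to your line.

However, you are comparing quantities across a change in physical state. A readout that responds to both will present one as the other. In ion-conductance microscopy, surface charge alters the probe's hovering distance, making a film seem thicker on a strongly charged support.

Here the intruding property could be folding. In mouse fibroblast DNase Hi-C, intrachromosomal pairs exaggerate the inactive X, probably because conformation affects contact recovery. Your species and protocol differ, so I only suspect the same, but you could be reporting a trisomy that isn't there.

The parent's lower value is no safeguard, since editing can enlarge the bias itself. Estimate the ratio from interchromosomal pairs only, leaving out contacts between the X homologs. Call each end from its own variants and normalize against balanced autosomes. If the excess vanishes, a contact artifact is likely. Before claiming a gain, check genomic DNA allele ratios and count chromosomes by X-paint FISH.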